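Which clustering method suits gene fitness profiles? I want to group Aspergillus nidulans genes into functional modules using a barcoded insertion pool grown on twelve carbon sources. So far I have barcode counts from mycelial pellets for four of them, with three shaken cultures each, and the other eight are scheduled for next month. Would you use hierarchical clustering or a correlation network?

Fitness scores from liquid-grown mycelium can be mostly noise, with replicates correlating at around 0.1. Either algorithm would turn that noise into modules. Correlate your existing replicates now, even if familiar genes look right.

Build your matrix from spore-to-spore plate assays, where about 0.6 is a reasonable expectation. That figure rests on one other species, so try one carbon source first, checking replicates and known pathway mutants.

Divide fresh conidia among a starting sample, minimal agar with each carbon source, and matched glucose agar. Let new conidia mature, mix each replicate's harvest, and count its barcodes. A gene's score is the mean of log2(final barcode share / starting barcode share). Recalculate with glucose as the denominator too, since general sporulation defects could otherwise form a convincing but irrelevant cluster.

Select genes that, on at least one source, score below −1.5 with score/standard error below −3 in both comparisons. Hierarchical clustering of their glucose-relative profiles is then a sensible start. Leave out any source that prevents sporulation, because plates cannot score it.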